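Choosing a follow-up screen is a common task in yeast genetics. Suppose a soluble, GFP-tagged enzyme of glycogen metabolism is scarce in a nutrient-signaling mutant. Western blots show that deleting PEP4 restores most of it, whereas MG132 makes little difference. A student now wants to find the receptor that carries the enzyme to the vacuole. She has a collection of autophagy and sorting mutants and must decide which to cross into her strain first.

A receptor screen presupposes a journey to the vacuole, which these blots have not demonstrated. Cells lacking Pep4 recycle amino acids poorly, and the resulting signals might switch off a phosphorylation that destabilizes the enzyme elsewhere. This mechanism is unproven and its frequency unknown. However, autophagy mutants also impair recycling, so they could give convincing hits without ever transporting the enzyme.

Before making crosses, the student should image the wild type, both single mutants and the double mutant with the vacuolar dye CMAC. The decisive question is whether the restored enzyme lies inside or outside the vacuole.

She should then examine the signaling mutant that still has Pep4. Because GFP withstands vacuolar proteases, delivery should leave a fluorescent lumen and a band near 27 kDa that diminishes upon PEP4 deletion. Finally, she should run extracts with and without phosphatase to learn whether rescue reduces phosphorylation.

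Vacuolar accumulation with Pep4-dependent GFP release justifies the receptor screen. Cytoplasmic, less phosphorylated enzyme leaves the degradation site open and makes the upstream signal a better first target.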